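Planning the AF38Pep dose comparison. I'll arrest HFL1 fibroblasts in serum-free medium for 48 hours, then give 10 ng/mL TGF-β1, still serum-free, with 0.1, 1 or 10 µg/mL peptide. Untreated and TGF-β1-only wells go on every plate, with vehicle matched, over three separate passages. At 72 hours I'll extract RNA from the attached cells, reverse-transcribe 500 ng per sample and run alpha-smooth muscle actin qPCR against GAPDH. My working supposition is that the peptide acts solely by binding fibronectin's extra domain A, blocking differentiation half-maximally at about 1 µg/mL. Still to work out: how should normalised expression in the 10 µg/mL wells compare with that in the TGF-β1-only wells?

TGF-β1 induces both alpha-smooth muscle actin and fibronectin containing extra domain A, and that fibronectin supports myofibroblast differentiation. Serum-free cells make their own, and 72 hours allows time for it to act. On the stated supposition, with a simple one-site response, 10 µg/mL is ten times the half-maximal concentration and gives about 10/11, or 91%, of the maximal block.

One possible difference between the compared wells is cell survival or growth. However, only attached cells are extracted, equal RNA is reverse-transcribed and the result is divided by GAPDH, so having fewer cells largely cancels. The cultures are also arrested, leaving little growth to inhibit. To mimic a strong block, toxicity would have to remove differentiated cells selectively or depress this transcript several-fold relative to GAPDH in the survivors. Nothing given suggests that for a peptide at low micromolar concentration, and it would be an additional action outside the working supposition.

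The reference gene might not cancel perfectly, because TGF-β1 promotes glycolysis and can raise GAPDH somewhat. Both sets of wells receive TGF-β1, however, so only the part reversed by the peptide matters. A shift of roughly 1.5-fold would understate the suppression without erasing a several-fold difference, and it would be visible in the raw GAPDH Cq values at equal RNA input. Vehicle, serum status and passage are already matched.

Normalised expression at 10 µg/mL should therefore be clearly lower than in the TGF-β1-only wells, approaching the untreated level. If the induction is fully blockable, about a tenth of the increase above baseline should remain. For illustration, a tenfold induction would fall to about 1.8 times untreated, or roughly a fifth of the TGF-β1-only value. Any induction independent of extra domain A would leave a higher plateau, but the direction would be the same.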